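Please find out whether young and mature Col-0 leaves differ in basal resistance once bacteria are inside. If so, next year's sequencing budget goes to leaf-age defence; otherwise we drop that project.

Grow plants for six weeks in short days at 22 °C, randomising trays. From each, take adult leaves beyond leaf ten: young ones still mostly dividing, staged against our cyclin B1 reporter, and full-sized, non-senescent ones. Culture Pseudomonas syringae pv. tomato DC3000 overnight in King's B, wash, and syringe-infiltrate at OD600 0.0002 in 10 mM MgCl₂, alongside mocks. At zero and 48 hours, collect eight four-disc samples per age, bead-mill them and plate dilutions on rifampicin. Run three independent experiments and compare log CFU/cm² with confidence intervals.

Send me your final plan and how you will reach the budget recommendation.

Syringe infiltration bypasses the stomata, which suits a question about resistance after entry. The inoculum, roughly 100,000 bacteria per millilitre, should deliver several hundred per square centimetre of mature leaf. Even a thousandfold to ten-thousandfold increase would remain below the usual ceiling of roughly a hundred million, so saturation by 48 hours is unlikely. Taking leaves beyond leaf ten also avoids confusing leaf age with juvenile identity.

Would equal counts then mean equal resistance? Wild-type DC3000 produces coronatine, which suppresses salicylic acid defences even after entry. Principles alone cannot say how much that conceals, but experimental findings with this strain, so far limited, indicate that it can completely mask the greater resistance of mature leaves. Not every laboratory finds this, so it needs checking here.

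The smallest check, and the one change to the plan, is to infiltrate an existing coronatine-deficient mutant beside its parent at OD600 0.0002, keeping eight samples per age, strain and time across three experiments. Compare young minus mature log CFU/cm² for each strain and test the interaction. If only the mutant grows more in young leaves, mature leaves have resistance that wild type overcomes, and sequencing should be funded. An age difference with both strains also supports funding. Narrow intervals around zero for both justify dropping the project, while wide intervals call for more replication.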